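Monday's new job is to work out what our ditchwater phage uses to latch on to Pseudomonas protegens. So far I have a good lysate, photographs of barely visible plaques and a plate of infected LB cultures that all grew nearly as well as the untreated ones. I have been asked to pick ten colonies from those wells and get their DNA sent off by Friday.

Those colonies would probably be sensitive. If LB leaves little receptor exposed, normal cells survive and bury the rare mutants. I need clearing first. I will run 24-hour curves in LB and acetate minimal medium, with and without phage at MOI 1, and divide infected area by control area. A medium giving a low ratio and clear wells becomes my medium for precultures, selection, streaking and retesting. Switching has had mixed success elsewhere, so I will trust it only if my own parent cultures clear. The DNA can wait.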